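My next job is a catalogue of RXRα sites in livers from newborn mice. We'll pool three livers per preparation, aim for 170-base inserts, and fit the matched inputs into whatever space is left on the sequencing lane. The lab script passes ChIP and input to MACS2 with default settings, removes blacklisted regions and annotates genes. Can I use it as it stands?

Every call will be judged against a yardstick that may itself be poorly measured. Where a noisy reference happens to sag, a perfectly ordinary stretch of sample can look exceptional.

These inputs may be sparse, and MACS2 will use them for local background in place of the ChIP's own surroundings. That substitution probably explains why input sometimes brings several times more peaks. It's thinly documented, but I'd risk crediting RXRα with far too many genes.

Since a matched input can make the list worse, the script needs a second branch without `-c`. Both branches get `-q 0.05` and `--nomodel`, with `--extsize` set to the measured insert size. I'll pull out the peaks that only the input branch finds, and check their height over flanking coverage and their motif content against matched random regions. Convincing additions mean I keep the input. Mostly flat, motif-poor ones mean I catalogue the no-control peaks, leaving out obvious input pileups.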